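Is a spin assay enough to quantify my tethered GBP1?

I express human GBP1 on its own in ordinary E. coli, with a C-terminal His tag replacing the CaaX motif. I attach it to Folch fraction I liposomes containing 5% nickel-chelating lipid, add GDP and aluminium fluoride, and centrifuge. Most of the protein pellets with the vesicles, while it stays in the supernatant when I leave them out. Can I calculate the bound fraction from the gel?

You can, using ordinary densitometry. Load equal proportions of pellet and supernatant, keep the bands within the stain's linear range, and calculate P/(P + S), where P and S are their intensities. Subtract the small fraction that pellets without vesicles, and repeat with independent preparations.

Sedimentation becomes misleading when GBP1 is farnesylated. Once activated, that form can cluster its tails inside discs and stacks that spin down by themselves. Those tend to dominate with Folch, even after enrichment with phosphatidylserine or PI(4,5)P2, while brain polar extract or Folch with 25% cholesterol allows membrane binding. Findings on that lipid dependence vary among groups, so check it with protein-to-lipid FRET and imaging if you ever use the modified protein.

Your construct has no CaaX motif and therefore carries no farnesyl group to drive those polymers. Its solubility without vesicles confirms that self-sedimentation is not inflating the signal. You need neither a different extract nor another assay for this question. Report the value as the fraction of His-tagged protein bound to your nickel-containing liposomes.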